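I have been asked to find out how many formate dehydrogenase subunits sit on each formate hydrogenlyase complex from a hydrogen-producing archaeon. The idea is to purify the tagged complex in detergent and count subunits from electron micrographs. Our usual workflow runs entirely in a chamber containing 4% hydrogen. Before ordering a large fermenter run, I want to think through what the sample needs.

I could end up counting empty sites. E. coli's complex loses essentially all its formate dehydrogenase in such a chamber, despite high hydrogenase activity. Weaker binding in the reduced state is the best candidate, ahead of other chamber handling or artificial stabilization by oxidation. Air preserves partial occupancy, with an impaired [NiFe] site and roughly 20-fold less activity.

My complex may behave similarly. I will split one batch between air and chamber, match lysis, time and temperature, and compare activity and the dehydrogenase-to-tagged-subunit ratio. I will image whichever retains more, treating the count as a minimum.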